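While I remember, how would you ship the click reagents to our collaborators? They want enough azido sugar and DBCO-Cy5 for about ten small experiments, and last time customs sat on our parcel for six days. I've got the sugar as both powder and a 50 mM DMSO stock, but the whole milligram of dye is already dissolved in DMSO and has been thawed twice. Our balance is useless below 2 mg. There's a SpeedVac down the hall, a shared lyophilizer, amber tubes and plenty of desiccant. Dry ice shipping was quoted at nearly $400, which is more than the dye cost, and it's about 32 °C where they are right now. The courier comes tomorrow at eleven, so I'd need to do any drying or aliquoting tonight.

I'd skip the dry ice and send both dry at ambient temperature, which should tolerate a week in customs.

Send the sugar as powder. Assuming it's Ac4ManNAz or similar, 5 mg is weighable and makes over 200 mL of medium at 50 µM.

Tonight, pipette the dye into ten amber tubes at 20 µg each, enough for roughly 2 mL at 10 µM. Two thaws are unlikely to have hurt it. Use the SpeedVac with minimal heat, allowing several hours for DMSO. If it struggles, dilute with plenty of water, freeze and lyophilize overnight, provided that machine permits DMSO.

Seal everything in foil with desiccant, and include safety data sheets and a precise customs description. Ask them to store it at −20 °C and warm tubes before opening and redissolving in dry DMSO.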